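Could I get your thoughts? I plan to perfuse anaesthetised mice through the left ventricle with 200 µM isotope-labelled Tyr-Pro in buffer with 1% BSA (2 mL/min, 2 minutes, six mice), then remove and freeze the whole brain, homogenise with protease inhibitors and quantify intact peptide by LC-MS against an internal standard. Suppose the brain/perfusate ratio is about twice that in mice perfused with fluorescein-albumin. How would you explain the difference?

I'll follow the peptide from the pump. Some could bind BSA or be cleaved in the vessels, but both would reduce uptake. Without a washout, some stays in the vascular lumen, which albumin measures at roughly 10 to 15 µL/g. Doubling that means an excess of roughly 2 to 3 nmol/g.

Could that excess just be stuck to capillaries? Endothelium occupies roughly 1 µL/g, so it would need to hold the equivalent of 2 to 3 mM peptide, ten or more times the perfusate concentration. That is implausible for non-specific binding of a small, polar dipeptide in BSA. Choroid plexus, which carries peptide transporters, and regions lacking a barrier also enter my homogenate. They could contribute, though they are tiny and would need to concentrate the peptide substantially to explain everything.

After entry, hydrolysis in the tissue or during dissection removes intact peptide, again lowering my estimate. The label excludes endogenous Tyr-Pro, and the internal standard corrects for losses after its addition. On the albumin side, I would need to lose half the fluorescence to create this difference, which standards prepared in brain homogenate would readily expose.

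I would therefore explain the difference as modest uptake of intact Tyr-Pro beyond the vascular space, most likely including passage across the blood-brain barrier, with an apparent clearance of roughly 5 to 8 µL/g/min. Carrier transport is plausible, but one concentration and time cannot establish it. Competition with unlabelled peptide would test that, and capillary depletion or imaging would confirm the location.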